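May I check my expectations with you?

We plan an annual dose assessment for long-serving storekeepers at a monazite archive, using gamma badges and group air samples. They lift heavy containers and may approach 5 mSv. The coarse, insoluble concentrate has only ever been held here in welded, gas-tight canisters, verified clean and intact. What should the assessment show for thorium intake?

A group air value is representing individuals here, which can mislead when people inhale material that the sampling underrepresents. That probably helps explain why bioassay of mineral sands workers can imply several times their recorded intake.

Such a shortfall requires dust that can reach someone's nose. Yours is welded inside clean containers, so neither hard breathing nor differences between colleagues can create an occupational intake. Their dose comes from gamma rays passing through the walls.

Expect the filters to show background thorium, and accept that reading. Run the air sampling as planned, report occupational intake as negligible, and take the dose from the badges. There is no reason to add bioassay.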